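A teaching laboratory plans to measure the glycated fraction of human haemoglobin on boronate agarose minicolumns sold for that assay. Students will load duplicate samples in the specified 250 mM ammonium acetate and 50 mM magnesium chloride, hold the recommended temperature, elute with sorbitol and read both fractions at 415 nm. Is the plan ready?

The salts are concentrated and fixed throughout, and a supporting ingredient in great excess can become a participant. Pyridine does so when, used as a solvent, it attacks the reactive sugar that a chemist means to couple to something else.

To spoil this assay, the salts would have to retain appreciable unglycated protein. That happens with a strongly acidic xylanase, possibly because salt screens its repulsion from the column. That enzyme calls for 100 mM ammonium acetate alone, checked against unstressed material, and 400 mM sorbitol for elution.

Here, however, the protein is haemoglobin, for which the customary buffer and these columns give a long-established separation of glycated from unglycated forms. The class should proceed as written, correct each absorbance for fraction volume, and divide the bound amount by the total.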